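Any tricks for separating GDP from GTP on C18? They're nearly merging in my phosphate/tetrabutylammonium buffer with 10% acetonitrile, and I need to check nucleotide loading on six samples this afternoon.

Drop the acetonitrile to about 5% first, keeping phosphate and tetrabutylammonium unchanged. At 10%, both nucleotides are probably eluting too early to separate. Equilibrate for 10 to 15 column volumes and inject a GDP/GTP mixture. GDP comes off first, and you can move up to 7.5% if the run is too slow.

If they still overlap, let the standards guide you:

- If both still elute early, suspect too little ion-pairing reagent on the column. Make fresh 100 mM potassium phosphate, pH 6.5, with 10 mM tetrabutylammonium bromide and your acetonitrile, then equilibrate for at least 20 column volumes.
- If standards resolve but samples don't, inject less, around 10 to 20 µL diluted in running buffer.
- If even the standards are broad or split, replace the guard column, which collects precipitated protein, then try another C18.

While it equilibrates, heat your samples at 95 °C for two minutes, chill and spin out the protein. Treat a GTP standard identically to see how much GDP comes from the stock and heating. Peak areas at 254 nm give the loading ratio directly, since both nucleotides absorb equally.

If C18 won't cooperate today, anion exchange with a salt gradient separates them well.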